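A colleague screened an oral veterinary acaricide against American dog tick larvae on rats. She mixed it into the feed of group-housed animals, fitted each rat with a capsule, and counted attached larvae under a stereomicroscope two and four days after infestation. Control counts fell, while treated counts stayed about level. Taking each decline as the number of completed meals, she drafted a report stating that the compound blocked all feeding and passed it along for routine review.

Counts like these are snapshots of whatever is visible on the skin. On a treated rat, that includes dead larvae still fixed in place and larvae that attached late or only recently became noticeable. Meanwhile, others can feed out of sight and drop off. A level count is therefore compatible with successful meals, and subtraction tends to exaggerate efficacy.

The claim of complete blocking should be removed, since a caveat cannot repair it. The draft can say that there was no net detachment and that completed feeding was not measured. The repeat should run as follows.

1. Apply 40 larvae each to about ten treated rats and ten concurrent controls per time point.
2. Put each rat in a separate wire cage over a water moat, allowing detached larvae to fall in. Search twice daily from infestation through day 4, and longer if live larvae remain feeding. Record flat and replete larvae separately. This is the change that matters most.
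3. Calculate efficacy as 100 × (C − T) / C, where C and T are mean replete larvae per control and treated rat.
4. Hold those larvae for about eight weeks and recalculate with nymphs per rat, because some fed larvae never molt.
5. Use rats as replicates and state how many yielded replete larvae. One animal that ate little could be the source of them all.
6. Measure plasma drug in every treated rat and compare it with that rat's yield to locate the protective level.
7. Confirm that all controls produced replete larvae. Compare the share of applied larvae accounted for in each group, since unequal losses distort the estimate.

Microscopy remains useful for showing that larvae died attached. The size of the bias is poorly established and may differ in this species, but she can check it by calculating both ways on the same rats. Even the improved result will not establish field efficacy.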